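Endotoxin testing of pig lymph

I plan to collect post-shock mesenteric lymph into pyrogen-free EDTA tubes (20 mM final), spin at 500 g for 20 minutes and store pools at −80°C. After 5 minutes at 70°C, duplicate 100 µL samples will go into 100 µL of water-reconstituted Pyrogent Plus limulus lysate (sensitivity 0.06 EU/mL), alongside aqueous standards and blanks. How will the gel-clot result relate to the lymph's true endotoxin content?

The limulus gel forms through an enzyme cascade that needs divalent cations and a near-neutral pH. A negative tube is informative only if that cascade can work in the sample, so the question is what your lymph brings into the reaction.

Heating to 70°C helps inactivate protein inhibitors, but it leaves EDTA intact. Mixing 100 µL of sample with 100 µL of lysate only halves its concentration, from 20 to 10 mM. Lymph contains roughly 2–3 mM calcium and magnesium combined, so it contributes only about 1–1.5 mM to the mixture. Most of the EDTA is therefore free to bind the cations in the lysate, and reconstitution with water adds none. The formulation's own salts cannot be relied on to absorb that much chelator, so substantial inhibition is likely.

Your controls would miss this. The aqueous standards contain no EDTA and will clot normally, the blanks will stay liquid, and duplicate samples will be inhibited equally. The run could look entirely valid.

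To make it interpretable, collect into a low concentration of endotoxin-free heparin, or dilute the EDTA lymph at least tenfold before heating and restore magnesium with an endotoxin-free buffer. In either case, spike a parallel portion so that the tested dilution contains 0.12 EU/mL, twice the lysate's sensitivity, and require it to clot. Dilution raises the detection limit, to 0.6 EU/mL of original lymph at 1:10. Positive samples can then be titrated to an endpoint.

As planned, the test will probably under-report endotoxin and may stay negative even when the lymph contains well over 0.06 EU/mL. A firm clot would suggest that endotoxin is present, but the absence of one would not show that the lymph is below that limit.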